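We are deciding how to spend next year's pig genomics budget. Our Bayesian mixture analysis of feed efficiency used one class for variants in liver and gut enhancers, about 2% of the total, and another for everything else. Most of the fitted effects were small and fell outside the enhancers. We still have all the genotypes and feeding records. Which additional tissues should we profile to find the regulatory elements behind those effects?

Linked variants can substitute for one another, so effects arising within your enhancers can be fitted outside them. This spillover ranges from slight to thousands of tiny effects, so measure it before choosing tissues.

Using your pigs' genotypes, current classes and estimated heritability, simulate traits caused entirely by enhancer variants, then traits with growing outside shares. Refit replicates and retain every scenario resembling your counts. If enhancer-only traits match, those counts cannot justify new tissues, although something could still be missing. If matching requires outside causes, broader profiling has support.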